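A hasty reader of an oil-misted agar plate would award the strongest surfactant activity to the colony with the widest halo. Yet a staphylococcus with a modest halo can yield the most active extract, probably because its poorly soluble peptides stay close to home. The halo records travel as well as activity.

In general, a ranking can mislead whenever the candidates differ in something else that raises the measurement. Consider a worked case.

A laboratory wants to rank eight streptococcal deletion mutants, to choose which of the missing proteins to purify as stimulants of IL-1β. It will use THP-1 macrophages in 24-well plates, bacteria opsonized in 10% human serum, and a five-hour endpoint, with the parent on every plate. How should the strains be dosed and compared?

The tempting choice is one multiplicity for all, but that lets strains gain rank through access as well as potency. IL-1β corresponds to the halo, induction per bacterium to surfactant activity, and ease of ingestion to travel through agar. Deletions can increase uptake, particularly after opsonization, so a mutant missing an important stimulant might score like its parent and be dropped from the list.

The analogy cannot establish that this happens. Extracellular bacteria can also elicit IL-1β, and opsonization sometimes reduces release while increasing uptake.

Treat intracellular dose, therefore, as something to measure, since equal inocula do not ensure it. Run each strain with and without opsonization. Spin the bacteria onto the cells, allow 30 minutes, and apply antibiotics for an hour, confirming that they kill every strain. Wash, lyse and count colonies, reserving parallel wells for IL-1β. Avoid simply dividing cytokine by counts, which assumes a linear response. Use several inocula, and rank the mutants against the parent at matched intracellular loads.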